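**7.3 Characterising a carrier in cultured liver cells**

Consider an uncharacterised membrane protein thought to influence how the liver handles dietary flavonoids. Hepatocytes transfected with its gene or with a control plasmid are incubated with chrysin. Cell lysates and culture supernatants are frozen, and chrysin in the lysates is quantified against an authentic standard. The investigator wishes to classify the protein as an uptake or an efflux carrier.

Lysate chrysin is an inadequate basis for this decision. Hepatocytes rapidly convert the flavonoid to glucuronide and sulfate conjugates, so the unchanged molecule may represent little of what entered. In plant cells, an exporter can even increase the free compound while depleting a far larger conjugate pool. How widely that reversal occurs is uncertain, and a mass balance will reveal whether it applies here.

First identify the derivatives by comparing dosed and undosed cells by LC-MS. Quantify chrysin and each conjugate in both lysate and supernatant, using conjugate standards and wells of equal cell density. Express all amounts as moles per well, then calculate:

Retained fraction = all forms in cells / (all forms in cells + all forms in supernatant).

Divide the denominator by the dose to check recovery, because unequal losses can resemble transport. Reduced retention relative to controls, accompanied by a gain in the supernatant, indicates net efflux. The converse indicates uptake. Establishing whether the protein carries chrysin itself or a conjugate requires a cell-free preparation, such as reconstituted liposomes.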